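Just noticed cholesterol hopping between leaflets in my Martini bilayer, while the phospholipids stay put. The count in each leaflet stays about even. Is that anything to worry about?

No, that's normal. Cholesterol has only a small hydroxyl headgroup, so it crosses the bilayer easily, and in Martini you should expect flips on timescales of roughly hundreds of nanoseconds to microseconds. They are faster in unsaturated membranes and slower in ordered ones. Phospholipids have to drag a charged or zwitterionic headgroup through the core, so they almost never flip during a simulation. Roughly even counts are just what a symmetric bilayer should give, and you can carry on.

It mainly matters for analysis. If you calculate anything per leaflet, assign cholesterol afresh in each frame using its ROH bead, because the starting labels soon go stale. LiPyphilic can do this for you. When counting flips, leave a buffer of about 0.5 nm either side of the midplane and require the molecule to settle in the opposite leaflet, so that brief visits to the centre don't count. Treat the rate as qualitative, since Martini dynamics run fast.

If you later build an asymmetric membrane, cholesterol will find its own distribution regardless of where you put it. Let the leaflet counts level off, often over a microsecond or more, before collecting data.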